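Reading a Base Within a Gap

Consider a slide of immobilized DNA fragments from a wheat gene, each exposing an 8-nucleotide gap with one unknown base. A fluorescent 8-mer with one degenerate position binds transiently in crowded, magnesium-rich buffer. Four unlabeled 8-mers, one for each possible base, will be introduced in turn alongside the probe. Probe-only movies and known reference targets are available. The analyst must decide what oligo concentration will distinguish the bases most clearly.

The concentration should be chosen from measurements of both event duration and event frequency. A calculation based on occupation of empty gaps holds duration constant, yet a matched competitor at 100–600 nM can cut it markedly without any designed toehold. Mismatched competitors suppress binding much less.

On the reference targets, run separate matched and single-mismatch series that include zero. Fit the dwell distribution at each point, taking the population-weighted mean τ when two exponentials are required. Test 1/τ = 1/τ₀ + kC, where τ₀ is the probe-only dwell, C is competitor concentration and k is fitted. Count events separately, check for missed ones with faster frames, and finish without competitor to detect site loss.

Starting near 100–200 nM probe and threefold excess competitor, select the concentration giving the greatest matched-to-mismatched contrast in localizations per molecule. For each well-sampled unknown, the competitor yielding the fewest localizations identifies the base by complementarity. Validate these calls on the references.

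The shortening has no proven mechanism and is not seen consistently across laboratories, so confirm it in each buffer.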